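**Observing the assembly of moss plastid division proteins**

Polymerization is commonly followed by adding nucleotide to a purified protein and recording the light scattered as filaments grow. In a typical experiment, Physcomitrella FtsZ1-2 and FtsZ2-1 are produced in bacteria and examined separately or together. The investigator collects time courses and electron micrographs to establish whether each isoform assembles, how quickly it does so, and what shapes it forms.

Success depends chiefly on pH. Buffers borrowed from Arabidopsis work or designed to resemble the stroma are poor starting points, because both moss isoforms aggregate under neutral and acidic conditions. The familiar remedy of increasing KCl also causes precipitation.

Keep the proteins alkaline throughout purification, beginning at pH 9.5, and remove their tags. Glycerol and GDP stabilize them. Sodium inhibits them, so solutions are titrated with KOH.

**The assembly buffer contains 37.5 mM glycine at pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.** Equilibrate 7.5 µM protein at 25 °C, supply 5 mM GTP, and monitor at 350 nm. A single isoform shows a delay before the signal climbs, and disassembly is not expected within ten minutes.

Scattering alone cannot distinguish polymers from precipitate, so inspect stained grids prepared with and without GTP. FtsZ1-2 gives straight bundles, whereas FtsZ2-1 gives thinner, mainly curved filaments.

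These conditions rest on limited evidence and are not a proven optimum. New constructs warrant a small solubility test, and the kinetics need not match those in living chloroplasts.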